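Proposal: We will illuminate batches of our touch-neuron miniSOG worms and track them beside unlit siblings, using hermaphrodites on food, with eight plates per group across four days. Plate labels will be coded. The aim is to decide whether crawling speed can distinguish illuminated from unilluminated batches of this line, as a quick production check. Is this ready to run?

Review: Both groups carry the construct, and whatever it does to both will vanish from their difference. Fly researchers face this when a supposedly inactivated synaptic blocker itself nudges neuronal branching, hiding some of the active version's effect. Likewise, miniSOG can slow unlit worms and make touch neurons look unnecessary. Evidence from different labs is mixed, so anyone making claims about those neurons should check against noncarriers.

That error arises only when unlit carriers stand in for normal animals. Here they are exactly the batches you need to recognise. If they are already slow and the groups overlap, then speed really is a poor production check, and your conclusion will be correct.

Run it as written. Compare the distributions of plate means, and adopt the check if they separate reliably across days.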